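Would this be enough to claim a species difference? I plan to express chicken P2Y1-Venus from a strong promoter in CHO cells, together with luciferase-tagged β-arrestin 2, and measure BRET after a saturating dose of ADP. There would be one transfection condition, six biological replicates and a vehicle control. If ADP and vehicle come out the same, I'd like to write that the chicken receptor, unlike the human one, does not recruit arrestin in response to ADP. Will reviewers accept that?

They shouldn't, because the human receptor can give that same flat result. In HEK293T cells with β-arrestin 2-RLuc, abundant human P2Y1-Venus recruits arrestin before ligand is added, and an ADP response appears only with less receptor. Whether the chicken receptor does this in CHO cells needs checking, and replicating one expression level won't tell you.

Add cells with tagged arrestin alone. If vehicle BRET sits well above theirs and ADP does nothing, test your present receptor plasmid amount alongside 10-fold and 100-fold less. Keep arrestin plasmid fixed and verify steady donor luminescence. At each level, read vehicle, ADP and an inverse agonist. The human conditions, 10 µM ADP or 10 µM MRS2179 for 15 minutes, are a reasonable start.

If the inverse agonist lowers the high baseline and ADP works at reduced expression, your apparent species difference was masking. If the baseline is low and ADP is flat throughout, you can report no detectable recruitment in this assay. Run the human receptor through the same series in your CHO cells, and base the claim on that comparison.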